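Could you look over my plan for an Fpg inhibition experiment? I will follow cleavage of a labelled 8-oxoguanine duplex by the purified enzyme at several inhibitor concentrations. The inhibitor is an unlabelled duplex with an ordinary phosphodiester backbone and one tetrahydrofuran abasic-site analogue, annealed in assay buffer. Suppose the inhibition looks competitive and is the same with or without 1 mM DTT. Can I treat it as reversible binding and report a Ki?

Your inhibitor is sulfur-free DNA in buffer, so it brings nothing that could oxidise the enzyme's cysteines. Fpg binds the tetrahydrofuran site noncovalently and cannot cleave it.

A lack of protection by DTT is misleading with an inhibitor such as 2-thioxanthine. Its DMSO stocks form a disulfide that oxidises the Fpg zinc finger and expels the metal, and equimolar thiols only modestly slow that loss. Your duplex cannot form a disulfide, so the ordinary competition analysis applies.

Measure initial rates at substrate concentrations on both sides of Km, using a competitor series that runs from no inhibition to nearly complete inhibition. Start each reaction by adding enzyme to the mixed duplexes. Fit all the rates together to v = Vmax[S]/(Km(1 + [I]/Ki) + [S]). As in any such fit, keep the enzyme well below both DNA concentrations so that the amounts added approximate the free amounts.

Run the series in your usual buffer and report the fitted Ki as that of a reversible competitive inhibitor.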